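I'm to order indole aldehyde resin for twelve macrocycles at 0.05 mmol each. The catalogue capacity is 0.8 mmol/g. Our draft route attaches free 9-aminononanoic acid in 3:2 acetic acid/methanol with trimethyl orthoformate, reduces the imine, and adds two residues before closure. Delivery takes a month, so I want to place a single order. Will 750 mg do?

That sum assumes every site gets filled, in a step relying on a chemically active desiccant. Such reagents can have appetites beyond water, leaving less starting material to couple. Ours might take amine or turn aldehyde into acetal. Whatever the true reason, orthoformate loads this resin poorly, so I'd run out well before the twelfth compound.

I should fix the route before ordering, because 3 Å sieves give about threefold higher loading even in this acid. Per 150 mg of resin, I'll use 5 g of sieves and 20 equivalents of amino acid in 12.5 mL of the same solvent, for 18 hours at 37 °C. The sieves come out before reduction with 30 equivalents of NaBH3CN, vented in the hood. Since the ratio doesn't give me an absolute loading, I'll order several grams, assay a pilot batch by Fmoc release, and divide 0.6 mmol by that value to see how much loaded resin to prepare.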